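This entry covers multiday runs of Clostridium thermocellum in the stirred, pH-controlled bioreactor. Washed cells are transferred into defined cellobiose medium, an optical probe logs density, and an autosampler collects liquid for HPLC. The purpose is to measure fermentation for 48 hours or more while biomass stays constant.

Arrest growth by limiting sulfur, and keep the urea. Nitrogen-free cultures tend to stall after a day, leaving half their sugar.

1. Omit sodium sulfate, replace other bulk sulfates with chlorides, and cut cysteine tenfold to 0.01 g/L, since all supply sulfur.
2. Deoxygenate well, because reductant is scarce.
3. Start timing at the density plateau, because cells first double about once.
4. Count fermented cellobiose as moles consumed minus half the moles of glucose released, since that glucose is unfermented.
5. Report rates by interval, because they decline.
6. Confirm activity beyond 24 hours, as this recipe is lightly tested.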